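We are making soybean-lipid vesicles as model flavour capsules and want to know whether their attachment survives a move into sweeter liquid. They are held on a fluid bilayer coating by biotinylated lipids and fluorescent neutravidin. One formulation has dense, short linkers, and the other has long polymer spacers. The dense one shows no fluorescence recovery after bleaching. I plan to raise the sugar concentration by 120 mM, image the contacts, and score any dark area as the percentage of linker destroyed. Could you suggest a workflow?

That score would report destroyed linkers where they may only have moved, and it could unfairly penalise the long spacers. Water leaving a capsule collects in blisters, which stretch nearby bonds and drive them intact toward close contact. This push greatly exceeds the thermal motion that bleaching probes, so even your dense formulation should develop linker-free holes.

First, check that blisters can form. The osmotic pressure jump ΔΠ must exceed about c√(k·kBT), with c the bond density, k their stiffness and kBT the thermal energy. Your 120 mM step should be enough, whereas 25 mM would do very little.

Second, predict the image. Expect dark holes without prominent rims, in a contact that expands by roughly their area. With bonds conserved, the surrounding brightness scales as initial area over remaining adhered area, so it may hardly rise.

Third, locate the holes. Their fractional reach from the edge scales as √(D/(RKΔΠ)), with D the solute diffusivity in the gap, R the contact radius and K the membrane's water permeability.

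Fourth, estimate their size, spacing and distance from the edge through the scaling √(αz/K), with α the Darcy water mobility and z the gap height. Crowding reduces D and α. Your dense, short linkers should give small peripheral holes, and the spacers larger, more widespread ones. Trust the trends only, since experimental support is qualitative.

Most importantly, replace your score with total linker signal. Film lipid and neutravidin separately from the first seconds, match holes to membrane domes, and integrate background-subtracted neutravidin intensity over the adhered area, redrawing its outline each frame. A constant total indicates displacement, and a fall beyond photobleaching suggests breakage. Conservation has not been widely tested, so verify it for both formulations.

Assess lasting attachment separately. Over several to tens of minutes, blisters may bud and bonds to the coating may break, while long-spacer contacts can heal.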